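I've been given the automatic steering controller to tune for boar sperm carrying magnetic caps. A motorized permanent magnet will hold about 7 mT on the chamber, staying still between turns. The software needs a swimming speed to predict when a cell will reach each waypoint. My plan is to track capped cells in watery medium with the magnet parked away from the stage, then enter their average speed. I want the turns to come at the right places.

The controller will only ever steer cells that are in the field, so its speed setting should come from there. Capped bull sperm travel about 1.6 times as fast along their paths at 5–10 mT, perhaps because restricted head swinging alters the stroke. If boar cells do likewise, my parked-magnet value would be about 40% low and the turns could come late.

I can't assume the two species match. I'll follow about ten cells with the magnet away, in position, and away again, filming three seconds at 500 frames per second each time. After smoothing positions over about 0.1 seconds, I'll calculate both path speed and progress toward the waypoint. Counting beats would be no shortcut, since bull cells speed up without any evident change in frequency.

For a first simulation I can try 1.6 times the field-free path speed, removing the multiplier if my cells show no gain. Arrival also depends on how much they wander, so the number I enter in the controller will be their rate of progress toward the waypoint at 7 mT.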